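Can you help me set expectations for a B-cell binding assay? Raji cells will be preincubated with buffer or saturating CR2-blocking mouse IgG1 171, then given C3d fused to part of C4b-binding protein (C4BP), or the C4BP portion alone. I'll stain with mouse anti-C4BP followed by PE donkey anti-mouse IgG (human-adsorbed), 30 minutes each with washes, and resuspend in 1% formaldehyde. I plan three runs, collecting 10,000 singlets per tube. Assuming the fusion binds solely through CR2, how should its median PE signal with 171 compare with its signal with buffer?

If the fusion binds solely through CR2, saturating 171 should remove nearly all of its binding. However, PE will report any mouse IgG on the cell, and 171 is itself a mouse IgG1 that stays bound to CR2 through the washes. Your donkey anti-mouse secondary will therefore stain it directly. Adsorption against human IgG does nothing to prevent that.

With buffer, the signal comes from anti-C4BP attached to bound fusion. With 171, it comes from blocking antibody occupying essentially every CR2 molecule. Raji cells carry abundant CR2, so this will be a substantial signal, comparable in scale to the one you are trying to abolish. Its exact size relative to the buffer tube depends on fusion occupancy and how many anti-C4BP antibodies bind each fusion molecule. The C4BP-only tubes should expose the problem, being near background with buffer and bright with 171. Subtracting that large background would be a poor way to measure the block.

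Use directly labelled anti-C4BP or labelled fusion and omit the anti-mouse secondary, or switch to rabbit anti-C4BP with a secondary adsorbed against mouse and human IgG. Include a 171-only tube and an isotype control for the block. You should then see a fall to about the C4BP-only level.

As currently designed, expect the median PE signal with 171 to stay well above background, possibly matching or exceeding the buffer signal, even when blocking is complete.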